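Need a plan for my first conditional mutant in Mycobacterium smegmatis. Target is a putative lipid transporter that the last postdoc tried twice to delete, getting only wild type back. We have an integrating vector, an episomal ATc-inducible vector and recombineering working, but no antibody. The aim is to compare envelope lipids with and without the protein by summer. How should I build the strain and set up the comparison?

I'd delete the gene under cover of an integrated copy, then test whether you need a conditional at all. Two failed deletions only hint at essentiality, and a null would give the cleanest comparison.

1. Integrate the gene with its native promoter, assuming yours is an L5 vector. Check for an operon so that your deletion spares downstream genes.
2. Recombineer out the native copy using a marker with 500 bp flanks absent from the covering construct. Verify both junctions, cure the recombineering plasmid and freeze the strain.
3. Swap the integrated vector for a differently marked empty one, alongside a swap carrying the gene, and confirm loss of the old marker and, by internal PCR, the gene. Allow a week or more for slow colonies. Plenty of true empty swaps means you have a null to compare with wild type and complement, all grown without antibiotic or ATc. Sequence the parent, covered strain and null, since a mutation acquired during construction would be in every clone. If one turns up, test its effect on growth and lipids.
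4. If only the gene-carrying swap works, or the nulls are very sick or depend on suppressors, move the Tet repressor and promoter into the integrating vector and swap in a FLAG-tagged inducible copy, plating on 50 to 100 ng/mL ATc. A single copy usually leaks less than the episome, and normal growth shows that the tag is tolerated.
5. Pilot depletion from the lowest ATc dose that supports growth. Wash three times, dilute to an OD of 0.02 and follow growth and FLAG signal for 24 to 36 hours, back-diluting as needed. Protect ATc from light.
6. Harvest four replicates with and without ATc once protein is depleted but before viability falls, including wild type under both conditions. Extract with chloroform and methanol, normalize to dry weight, and compare by TLC or LC-MS. Keep the delipidated residue for bound mycolates.

Tween strips surface lipids and contaminates mass spectra, so omit it from the final cultures if clumping allows.

Budget about three months. If the promoter leaks too much, weaken the ribosome binding site. If construction stalls, CRISPRi can give you a knockdown in two or three weeks, though it also silences downstream genes.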